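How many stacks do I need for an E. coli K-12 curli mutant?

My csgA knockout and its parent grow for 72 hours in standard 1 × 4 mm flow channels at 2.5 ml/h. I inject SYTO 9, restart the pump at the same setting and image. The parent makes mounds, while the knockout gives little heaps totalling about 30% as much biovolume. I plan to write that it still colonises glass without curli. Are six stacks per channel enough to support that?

The usual approach is to image at the growth flow and add stacks until the error bars are small, but that never tests attachment. Your shear is around 1 mPa, so those heaps could simply be lying there. If half of your 30% were loose, a roughly threefold defect would really be nearer sevenfold. The actual share has to be checked in your own channels.

Take spare parent channels and step up the flow. Pick a rate and time at which nothing drifts, biomass stops falling and the mounds remain whole. Flush all channels that way with complete medium at growth temperature, noting ml/h and minutes. Watch the same fields before and after in transmitted light. Then drop to 2.5 ml/h and use propidium iodide with your SYTO 9, which by itself includes dead cells.

Heaps that stay and are viable support reduced biofilm formation, provided the knockout grows in liquid and complementation rescues it. Heaps that vanish were loosely associated. For now, write "residual aggregates whose attachment was untested".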